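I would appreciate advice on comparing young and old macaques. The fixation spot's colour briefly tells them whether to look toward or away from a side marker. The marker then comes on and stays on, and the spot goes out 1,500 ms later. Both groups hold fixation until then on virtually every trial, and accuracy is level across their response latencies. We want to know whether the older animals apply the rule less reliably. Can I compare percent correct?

Yes, you can. Averages mislead when some saccades start within roughly a quarter of a second of a sudden cue, because reflexive capture and response timing then get mixed with lapses. Your monkeys move at least 1,500 ms after the marker appears, and their accuracy is already on its plateau. Calculate percent correct per animal and rule, and compare ages with a confidence interval, treating animals as the replicates. Report the result as reliability of rule use. Error timing differs among labs, so show your flat accuracy plot as the check.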